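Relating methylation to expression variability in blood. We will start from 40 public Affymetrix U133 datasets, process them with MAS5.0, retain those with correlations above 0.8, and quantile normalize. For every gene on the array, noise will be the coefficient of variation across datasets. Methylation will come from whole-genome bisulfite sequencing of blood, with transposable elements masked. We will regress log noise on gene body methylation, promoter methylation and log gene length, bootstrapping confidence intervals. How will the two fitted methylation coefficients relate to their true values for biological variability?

I first ask what sets a gene's CV here. MAS5.0 estimates are especially noisy near background, and keeping every gene includes thousands that are barely expressed or silent in blood. Their CVs largely reflect measurement error. Neither the correlation filter nor quantile normalization removes this dependence on intensity.

That would matter little if methylation were unrelated to expression, but methylated promoters tend to mark silent genes, while well-methylated bodies tend to mark transcribed ones, although that relationship is not monotonic. The model omits abundance, and gene length cannot stand in for it. Since CV can differ severalfold between background and well-measured probe sets, the leakage could easily match or exceed any real methylation effect. Bootstrapping would simply put narrow intervals around the biased values.

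I therefore expect the promoter coefficient to be too positive and, somewhat less certainly, the gene body coefficient to be too negative relative to their biological values. Both could appear convincing even if the true values were zero. I would restrict the analysis to reliably detected genes, add a flexible term for mean log expression, and use technical replicates, if available, to estimate the remaining measurement variance. The coefficients would then describe variability among genes of similar abundance.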